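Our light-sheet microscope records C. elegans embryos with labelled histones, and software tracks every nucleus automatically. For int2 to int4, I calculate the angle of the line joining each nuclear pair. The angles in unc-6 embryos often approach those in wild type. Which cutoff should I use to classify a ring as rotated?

Any cutoff could make near-total failure look mild, because nuclei can move dorsally and ventrally while their cells stay left and right. Precise tracking cannot fix that. Add intestinal and general membrane labels in separate colours, then examine transverse sections. Draw the midline through the ventral neurons and the hypodermis between the dorsal muscles. Accept rotation only when both cell boundaries have moved the same way around the gut, leaving dorsal and ventral cells. Keep tracking left/right origins, since int2 usually goes backwards when it does turn in unc-6 embryos.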